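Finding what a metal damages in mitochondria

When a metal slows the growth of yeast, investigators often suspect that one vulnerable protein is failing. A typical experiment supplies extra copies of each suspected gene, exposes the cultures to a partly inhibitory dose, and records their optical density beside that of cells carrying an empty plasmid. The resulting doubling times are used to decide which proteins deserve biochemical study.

Use a host that is slightly impaired in the system under attack. For copper and mitochondrial iron-sulfur proteins, choose Hap1-defective BY4741. The healthiest strain seems the natural choice, but working Hap1, as in W303, can conceal protection by extra ferredoxin, perhaps through spare capacity. Where a robust strain is required, test whether weakened alleles sensitize it to a barely inhibitory dose. Leave antioxidant defenses intact, since their loss can cancel the benefit or make overexpression harmful. This advice rests on one protein and one metal, so pilot other stressors in two backgrounds.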